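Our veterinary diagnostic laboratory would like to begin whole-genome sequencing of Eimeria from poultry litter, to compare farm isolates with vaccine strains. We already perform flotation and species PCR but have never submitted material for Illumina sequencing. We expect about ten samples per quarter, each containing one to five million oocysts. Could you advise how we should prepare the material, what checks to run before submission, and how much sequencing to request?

I would submit DNA from bleached, purified oocysts and request 150 base paired reads, about 10 Gb per litter sample. One to five million oocysts is normally ample for a library made with a few PCR cycles.

Soak and sieve the litter, then float in saturated salt, repeating until little debris remains. If needed, sporulate in aerated 2% potassium dichromate at about 27°C for two to three days, handling it as a carcinogen. Allow up to five weeks in dichromate at about 21°C with agitation before extracting or freezing. This can greatly raise the share of parasite reads, probably because bacterial and host DNA decays. Well bleached oocysts from litter may gain less, so compare early and stored aliquots in your first batch.

Wash, treat with roughly 2 to 5% sodium hypochlorite for 10 minutes on ice to reduce bacteria, and wash three more times. Disrupt with 0.5 mm glass beads in short bursts until microscopy shows most oocysts and sporocysts are broken, then digest with proteinase K, treat with RNase and purify on a column.

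Before submission, quantify by Qubit, aiming for at least 100 ng, although many facilities accept much less. A million sporulated oocysts hold only about 0.5 µg, so a large excess suggests foreign DNA. Look for a 260/280 ratio near 1.8 and fragments mostly above 1 kb. Run your species PCR on the final extract, quantitatively if possible. For the first batch, ask for a shallow run to measure the Eimeria fraction.

The genomes are roughly 45 to 70 Mb, so 3 to 5 Gb is sufficient for a clean, single species sample. Litter usually contains several species, and at 10 Gb one contributing a fifth of the reads gets about 35-fold coverage before filtering. For species present at only a few percent, targeted amplicon sequencing is more economical.

Sequence the vaccines used on those farms by the same method, ideally from the same lots, because public references will not represent them adequately. Map against all the chicken Eimeria references together to limit mapping to the wrong species, and compare allele frequencies, since a consensus sequence can hide a mixture of vaccine and field strains. Record flock age and vaccination date as well, because vaccine oocysts are expected in litter while they cycle.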